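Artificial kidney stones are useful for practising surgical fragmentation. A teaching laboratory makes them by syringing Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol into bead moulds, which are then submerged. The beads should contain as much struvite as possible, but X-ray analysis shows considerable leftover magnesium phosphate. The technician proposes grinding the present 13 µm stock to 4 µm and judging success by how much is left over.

A verdict based on leftover powder would miss a change of mineral. Finely ground beads may react just as far yet contain hardly any struvite, having formed dittmarite, which binds one water instead of six. The likely reason is that tight pores and a rapidly hardened skin hinder the exchange of glycerol for water. Being bead-sized is no guarantee against this.

Retain the present stock. Should the moulds be difficult to fill, grind a separate portion to 3–4 µm and use it for about 25% of the Mg3(PO4)2, accepting some loss of struvite. Hold the salt content and powder-to-liquid ratio constant.

After three and seven days, obtain weight fractions by Rietveld refinement and divide each by its molar mass. Conversion is P/(P + 3R), where P sums the moles of struvite, dittmarite and newberyite, and R is the moles of remaining Mg3(PO4)2. This corrects for dilution by bound water. Choose the recipe by its measured struvite content, since the guidance rests on a single bone cement formulation and does not cover coarser powders.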